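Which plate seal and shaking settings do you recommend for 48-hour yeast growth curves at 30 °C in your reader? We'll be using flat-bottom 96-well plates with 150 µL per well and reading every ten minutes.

I'd start with an optically clear, gas-permeable membrane such as Breathe-Easy and continuous double-orbital shaking, at roughly 400 to 550 rpm with a 1 to 2 mm amplitude. I don't know which reader model you have, so choose its nearest setting and check that it is rated for continuous shaking. With a wider orbit of 3 to 4 mm, try 200 to 300 rpm.

Press the membrane down firmly with a roller, leave the lid off and keep liquid away from the film. Prewarm the plate and medium, and set the top heater 1 to 2 °C warmer if possible to prevent condensation. Read at 600 nm after a pause of a few seconds, starting cultures at an OD of about 0.05 and including medium blanks.

If evaporation is troublesome, use a clear lid with the edges taped, and fill the outer wells with water. An airtight optical film holds volume best, but it limits oxygen and can bulge with CO2, so avoid it for respiratory growth. If continuous shaking isn't available, shake hard for at least 60 seconds before each read.

Run one strain across a whole plate first, weighing it before and after. Losing more than about 10% of the liquid calls for a tighter cover, while jagged curves usually mean settling, clumping or bubbles.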